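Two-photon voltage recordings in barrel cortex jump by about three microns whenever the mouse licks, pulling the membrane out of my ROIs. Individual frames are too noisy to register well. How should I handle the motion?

Estimate the motion from short averages of frames, then apply the shifts to the original data. Licking runs at roughly 6 to 10 Hz, so at kilohertz frame rates, bins of 5 to 10 ms usually improve the image enough while still following the movement. Smooth those images slightly, register them rigidly with subpixel precision to a template from quiet periods, and interpolate the shifts to every frame. NoRMCorre or Suite2p can do the registration. Cap shifts at about 5 µm to prevent wild fits.

If the averages are still too noisy, register on a bright red structural marker. Widening the ROIs to cover the whole excursion is a simple fallback, at the cost of more background.

Next, compare registered averages from licking and quiet periods. If the membrane outline changes shape or fades, you have axial motion, which lateral registration cannot repair. Mask those frames, and reduce the movement with a stiffer headplate mount and a stacked coverslip plug resting gently on the dura. Moving the spout closer often helps because the mouse reaches less.

Before interpreting any lick-related voltage change, run the same analysis on the red channel or a voltage-insensitive membrane label. Fast spikes often survive residual motion, but slow artifacts can look just like subthreshold responses.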